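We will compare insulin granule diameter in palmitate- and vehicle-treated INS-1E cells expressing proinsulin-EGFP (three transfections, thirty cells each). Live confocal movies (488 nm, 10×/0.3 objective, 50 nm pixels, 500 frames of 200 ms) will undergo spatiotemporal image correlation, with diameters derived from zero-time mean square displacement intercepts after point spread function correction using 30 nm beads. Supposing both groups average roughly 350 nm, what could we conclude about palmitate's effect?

If I imagine reporting no effect and later learning that palmitate had changed granule size, where would I have gone wrong? The beads could look clean and the transfections agree, yet neither would show that the measurement responds to diameter. The intercept combines object size with optical blur, so I need to compare the two.

At a numerical aperture of 0.3, the blur is roughly 850 nm wide at half maximum, a standard deviation of about 360 nm. The 50 nm pixels only sample that blur more finely. A uniformly filled 350 nm sphere has a standard deviation near 80 nm along each axis. Added in quadrature, it broadens the image by roughly 2 to 3 percent, and a 20 percent diameter increase adds only about another 1 percent. Subtracting the blur can work in principle, but differences in focus and aberration between beads and living cells could easily be that large.

I also have an optical section roughly as thick as the cell or thicker. Overlapping granules, clusters and proinsulin-EGFP in the ER and Golgi will all contribute to the correlation width, and isolated beads reveal none of this. That contribution is likely to exceed the size change I am seeking.

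So I could conclude essentially nothing about palmitate's effect. Matching values near 350 nm would most likely reflect residual blur and cellular structure. I would repeat the imaging with a 60× water or oil objective of numerical aperture 1.2 to 1.4, check that beads of known, granule-like sizes are distinguished, and confirm small differences by electron or super-resolution microscopy.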